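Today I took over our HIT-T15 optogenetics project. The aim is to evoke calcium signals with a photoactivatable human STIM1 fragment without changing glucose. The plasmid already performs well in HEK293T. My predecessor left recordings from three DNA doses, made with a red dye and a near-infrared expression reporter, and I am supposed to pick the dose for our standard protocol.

My instinct is to find where the response plateaus, but there may be no plateau. HIT-T15 is the line in which bright cells can respond less than dim ones when the actuator has only native Orai to work with. Its reliability in HEK293T cannot choose my dose.

So I need individual cells, including marginal positives and failures. I will extract (F − F0)/F0 at around 100 seconds, with F0 taken before stimulation, and put reporter brightness on the horizontal axis. I expect a downward trend, though I will test two-sided and estimate the steepness myself, as the evidence is limited. A second plot, of F0 against brightness, will help reveal any baseline effect.

If the trend holds, a low dose is my stopgap. The more useful change is a single transcript encoding both actuator and human Orai1, which should let cells respond similarly across expression levels. We only want a calcium signal, so extra channels are acceptable. I will finalize the protocol once I see bright cells responding properly.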